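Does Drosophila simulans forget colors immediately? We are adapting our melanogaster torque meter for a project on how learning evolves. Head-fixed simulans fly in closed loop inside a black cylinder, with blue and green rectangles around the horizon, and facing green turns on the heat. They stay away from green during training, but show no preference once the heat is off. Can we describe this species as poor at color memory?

You cannot conclude that until you have tried the rectangles higher up. In melanogaster on black, colors at or below eye level can yield almost no memory, while the same colors about 20° higher are remembered. Flies can discriminate the patterns and escape the heat in either position, so your training data do not validate the layout.

Center the rectangles at +20°. For a cylinder of radius R, rectangles 20° tall should run from 0.176R to 0.577R above the eye. Level each head under a scaled eyepiece, because frontal retinal elevation is roughly pattern elevation minus upward head pitch.

That angle rests on young females of one melanogaster strain in one apparatus, so it is only a starting value for simulans. Try −20° to +30° in 10° steps, with separate flies at each height. Score the heat-off period as (safe time − punished time)/total time, compare heights with a Kruskal-Wallis test, and confirm the best one in fresh flies. Judge the species' memory at that position.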